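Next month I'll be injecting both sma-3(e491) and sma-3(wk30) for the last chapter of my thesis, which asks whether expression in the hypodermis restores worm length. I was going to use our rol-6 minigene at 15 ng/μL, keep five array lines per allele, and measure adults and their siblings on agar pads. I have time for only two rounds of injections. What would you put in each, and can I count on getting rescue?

Put elt-3p::gfp::sma-3 (pCS223) at the top of round one. In both your alleles, the rol-6 minigene can fail by itself yet increase rescue with pharyngeal constructs, so relying on it risks a wrong negative chapter.

In that round, also inject rol-6 and native-promoter versions of the same cassette, all at 15 ng/μL with one marker. Labs get differing results, which makes this local comparison worthwhile. Measure healthy lines and siblings at 96 and 120 hours after laying, at 20°C.

No, rescue isn't guaranteed. The elt-3 construct is the best first try, but its rescue is known in wk30 and is usually partial, adding a fifth or so. Its advantage might even lie in its cassette. The benefit of combining drivers holds in both alleles, though your arrays may behave differently.

If rol-6 rescues several lines, keep it and skip round two. If the native control fails, use that round to fix the cassette or array. Otherwise, spend it comparing myo-2p::sma-3 and marg-1p::sma-3 together against the same mix plus your minigene.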